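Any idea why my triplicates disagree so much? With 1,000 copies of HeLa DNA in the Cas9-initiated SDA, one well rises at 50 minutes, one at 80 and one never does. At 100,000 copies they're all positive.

Most likely, only a small fraction of your templates start amplifying, so 1,000 copies is near your current detection limit. Sampling alone would vary the input by only about 3%, but each template needs nicking at both sites, primer binding and extension. If just one or two manage that per well, you get scattered times and blanks. At 100,000 copies, there are always enough.

The other candidates are uneven delivery, because genomic DNA mixes poorly and can stick to plastic when dilute, and primer-derived background, which often appears late in SDA. Your 80-minute well may not be real product.

To separate these, run six to eight wells each at 0, 1,000 and 10,000 copies, plus a 100,000-copy control. Warm and mix the stock, then dilute it freshly in low-bind tubes using low-EDTA TE with 0.05% Tween 20, pipetting at least 2 µL. Assemble on ice so the wells start together, and run the products on a gel, away from your setup bench. If the scatter disappears, it was handling. Correct bands in only some low-copy wells point to poor initiation. Smears or wrong sizes mean background, so lower the primer concentration or redesign them. The correct band in blanks suggests carryover and calls for fresh reagents.

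For poor initiation, check that each guide nicks well on its own, since the weaker one limits the reaction. Preincubate the DNA with both Cas9 complexes for 15 to 30 minutes at 37 °C before adding the SDA enzymes. Then try half and double your Cas9 complex and single-strand binding protein concentrations, one at a time. Don't heat-denature the template, as Cas9 needs duplex DNA.

Also check each primer's 3′ overhang, the part extending past the Cas9-exposed flap toward the other site. First-round strands seem to end at the opposite bound Cas9, so they can pair only with the other primer's overhang. With Klenow and gene 32 protein near 37 °C, lengthen any short overhang until its own predicted Tm exceeds 50 °C, and compare with your current primers.

If that doesn't help, try another guide and primer pair. Meanwhile, work at the lowest input where every well is positive, and confirm at least 19 of 20 before calling it your detection limit.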